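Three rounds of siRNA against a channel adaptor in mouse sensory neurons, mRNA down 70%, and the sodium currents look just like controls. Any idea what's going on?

My best bet is that the protein is still there, since adaptors can outlast their mRNA by days. Blot for it at three, five and seven days, and switch to viral shRNA if it lingers.

You may also be patching poorly transfected neurons, because bulk qPCR includes glia. Use a fluorescent marker and confirm knockdown by staining.

If the protein is gone in those neurons, other channels could be hiding the effect. Separate TTX-sensitive from TTX-resistant current in size-matched cells, and compare inactivation as well as peak density.

Should that also be flat, a paralog may compensate, or the adaptor may matter only in axons or after sensitization, as ankyrin-3 seems to for Nav1.8 current. Before a fourth identical round, try a double knockdown, or compare resting cells with cells sensitized by 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording.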